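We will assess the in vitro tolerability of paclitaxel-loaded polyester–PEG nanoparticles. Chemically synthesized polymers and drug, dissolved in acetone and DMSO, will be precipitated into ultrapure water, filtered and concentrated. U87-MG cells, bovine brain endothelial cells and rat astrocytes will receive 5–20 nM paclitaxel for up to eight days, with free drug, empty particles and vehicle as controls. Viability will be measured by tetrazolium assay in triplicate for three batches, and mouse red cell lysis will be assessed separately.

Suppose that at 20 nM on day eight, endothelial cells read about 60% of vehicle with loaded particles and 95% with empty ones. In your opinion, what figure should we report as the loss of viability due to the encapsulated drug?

Your tetrazolium signal reflects the total reducing activity of the cells in each well, so I would first ask what besides paclitaxel could lower it.

Endotoxin picked up during preparation is a fair candidate, since bovine endothelial cells are sensitive to it and filtration does not reliably remove it. But your empty particles go through the same process and read 95%. To explain the gap, contamination would have to fall selectively on the loaded preparations across three batches, which is unlikely with synthetic ingredients and ultrapure water. The same control, at matched polymer concentration, shows that carrier toxicity and dye interference are small. If the drug did nothing, loaded particles should also read near 95%.

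The other consideration is that paclitaxel slows division as well as killing cells, and surviving cells may enlarge and reduce more dye. Over eight days, less than one lost doubling could produce your difference. That remains a real drug effect, entirely plausible at 20 nM, but it means the percentage describes viability in the usual assay sense and cannot be read as the fraction of cells killed.

I would report about 37%, calculated as 1 − 60/95, and describe it as the reduction in tetrazolium-measured viability relative to empty particles at 20 nM on day eight. Give the underlying values of 60% and 95% of vehicle, a difference of 35 percentage points, alongside it. Your free-drug arm will show whether encapsulation changes that effect.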